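Removing a little can do more harm than removing a lot, because what you leave behind may suppress the rest. Consider beta-spectrin in a yeast test of protein binding. Cut off its first domain neatly, and binding to a partner is barely detectable. Take the first helix of the next domain too, and binding becomes strong, probably because that helix hides the site. Every tidy fragment that keeps the helix understates what the protein can do.

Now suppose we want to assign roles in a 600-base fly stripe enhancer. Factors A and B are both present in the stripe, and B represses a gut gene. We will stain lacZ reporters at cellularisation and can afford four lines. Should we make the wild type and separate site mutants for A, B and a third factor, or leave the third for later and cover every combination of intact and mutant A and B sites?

Notice that in the first design, every cut leaves the other elements standing. Should one be inhibitory, we would blame its effect on the missing piece. The A mutant is our tidy fragment, and the B sites may be our helix. If A normally stops B from repressing, losing A sites erases the stripe, while losing B sites does little or even weakens it. We would announce two activators and miss a repressor.

So take the second design. Stain all four lines in one batch, normalising to a co-stained reference. If the A mutant is blank, the B mutant nearly normal and the double restored, infer that the A sites counter repression through the B sites. If the double stays blank, A remains a plausible activator. Assign neither role until you have scored that fourth line.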